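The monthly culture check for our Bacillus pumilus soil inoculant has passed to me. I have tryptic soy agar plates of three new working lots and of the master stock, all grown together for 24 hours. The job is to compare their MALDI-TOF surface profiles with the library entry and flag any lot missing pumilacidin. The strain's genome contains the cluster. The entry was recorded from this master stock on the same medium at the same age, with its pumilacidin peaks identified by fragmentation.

Before flagging anything for a missing compound, I want to know why we expect it. Trouble arises when the expected peaks are borrowed from a species description or inferred from genes. Even the B. pumilus type strain can have the cluster and show no pumilacidin, so a rule built that way could reject an authentic culture.

Our entry comes from our own stock under matching conditions, and the assignments were confirmed chemically. The expectation is sound. I can run the routine comparison as written, with no need for extra isolates or a survey of media.

1. I will take similar amounts of growth from each plate and extract the surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid. Pumilacidins remain mainly on the cells, so this is the right material. Uninoculated agar will provide the blank.

2. I will spot each extract in replicate with cyano-hydroxycinnamic acid, calibrate, and collect positive reflector spectra across m/z 800–3500.

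3. I will read the master stock first. It should reproduce the entry's ladder of peaks 14 Da apart, around 1050–1150. If it does not, I will sort out growth, preparation or the instrument before judging any lot.

4. I will match each lot to the entry, allowing for sodium and potassium forms 22 and 38 Da above the protonated ions. Their relative heights can shift with salt content. I will disregard blank peaks and fragment any doubtful match.

5. I will pass lots that show the ladder. If one lacks it while the master stock shows it, I will repeat the extraction and flag the lot if it is still negative. Purity plating and protein fingerprinting can then help find the reason.

A repeatable absence here would be a real departure from this strain's known behaviour, which is just what the monthly check is meant to catch.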